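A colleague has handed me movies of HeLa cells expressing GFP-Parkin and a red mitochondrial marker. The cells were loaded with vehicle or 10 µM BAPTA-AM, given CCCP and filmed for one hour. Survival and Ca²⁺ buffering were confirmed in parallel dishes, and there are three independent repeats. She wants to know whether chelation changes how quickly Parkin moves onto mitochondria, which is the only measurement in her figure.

This dose would worry me if we were scoring mitochondrial disappearance, because 10 µM BAPTA-AM can stall general autophagy and mimic a specific mitophagy block. That would call for choosing the dose by LC3 blots with and without bafilomycin.

Her endpoint, though, is Parkin arrival, which precedes engulfment and does not require autophagic degradation. I can analyze the movies as they are. I'll blind the files, record when each cell develops mitochondrial Parkin puncta, and compare the recruitment curves across the independent repeats. I'll report the outcome in terms of recruitment speed.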